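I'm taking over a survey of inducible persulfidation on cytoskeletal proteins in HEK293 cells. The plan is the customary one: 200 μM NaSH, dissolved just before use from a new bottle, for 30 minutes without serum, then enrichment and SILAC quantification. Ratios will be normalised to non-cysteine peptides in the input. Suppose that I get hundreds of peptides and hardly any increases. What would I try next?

Everyone would blame stale donor, but a new bottle and a fresh solution make that unlikely. I'm more struck that what I add is a chemical step away from anything that could modify my targets, and that I allow little time for that step. Any experiment built like this can come out blank with every part of the measurement working.

In my case, sulfide can't react directly with reduced cysteines, whereas polysulfide can. That probably helps to explain why a half-hour sulfide pulse can move almost no HEK293 sites while polysulfide moves most. I could waste weeks rebuilding a sound enrichment, or decide wrongly that these proteins can't be modified. The hundreds of identifications wouldn't show induction, because untreated cells give plenty too. Still, I shouldn't write off the salts. Some labs get clear rises in total signal in other cell types over 1 to 24 hours, and nobody has established why the outcomes differ.

So my next run, which would be better done first, is a pilot in our cells: NaSH and Na₂S₄, each at 200 μM for 30 minutes, each against vehicle. Two flat distributions would send me back to the reagents, enrichment and normalisation. A shift with polysulfide alone would support a real lack of detectable induction by NaSH, which I'd cross-check with a tag-switch gel of identically treated cells. Since the survey is meant to find susceptible sites, I'd then make Na₂S₄ its main treatment.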